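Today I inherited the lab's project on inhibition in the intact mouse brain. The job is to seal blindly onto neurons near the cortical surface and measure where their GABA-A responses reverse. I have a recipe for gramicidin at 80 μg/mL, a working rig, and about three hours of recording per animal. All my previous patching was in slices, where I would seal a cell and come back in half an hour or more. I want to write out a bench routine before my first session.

A routine copied straight from my slice days would spend most of the session on patches that will never work. When this much gramicidin is warm and newly mixed, the successful ones reach about 50 MΩ within 10 minutes. Reportedly, anything still beyond 100 MΩ at that stage stays useless. Sitting there for 30–60 minutes would lose me 20–50 each time.

So I will do the following.

1. I will bring the internal to 37 °C at the last moment, add 4 mg/mL gramicidin in DMSO to reach 80 μg/mL, vortex for 40 seconds, sonicate for 20, and back-fill.
2. From the moment of sealing, I will check a −10 mV step twice a minute. Ten divided by its peak in nA gives series resistance in MΩ, so I need more than 0.1 nA.
3. I will record when the peak levels off above that size. If it falls short at 10 minutes, I will withdraw and start again, however tempting the drift looks.

The evidence for this timing is slim, so I will graph my early attempts, failures included. A run of failures sends me back to remake the solution before I consider waiting longer.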